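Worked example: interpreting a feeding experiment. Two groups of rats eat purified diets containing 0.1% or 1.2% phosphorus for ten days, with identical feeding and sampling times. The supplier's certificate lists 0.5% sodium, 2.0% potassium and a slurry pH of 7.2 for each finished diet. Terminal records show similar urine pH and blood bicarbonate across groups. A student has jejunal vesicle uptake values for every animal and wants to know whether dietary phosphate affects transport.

Such comparisons are confounded when phosphate is added as a dihydrogen salt alone, which acidifies the food in a way that sodium chloride does not. The remedy is then to match pH with blended monobasic and dibasic salts. Here, both diets already have the same pH and cations, and the animals' acid-base readings agree. No reformulation is needed. Compare mean uptake with a two-sample t test, counting each rat once, and attribute a difference to dietary phosphate. Intestinal responses vary among laboratories, so check the direction in the data rather than assuming it.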